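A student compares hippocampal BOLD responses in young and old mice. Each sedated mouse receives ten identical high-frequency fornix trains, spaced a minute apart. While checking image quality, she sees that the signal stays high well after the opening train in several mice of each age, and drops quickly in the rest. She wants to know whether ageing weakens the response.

The lingering first response suggests afterdischarges in some mice.

**1. Would discarding train one solve this?**
Probably not. In rats, such sessions also have larger late hippocampal responses, so unequal proportions could mimic ageing.

**2. What should she do?**
She should label each first response brief or prolonged, blind to age, average each mouse's stable late trains, and compare ages within a class.

**3. What needs checking?**
Age might alter class membership, so she should also report counts and the pooled comparison. The evidence comes from small rat groups, so she should confirm afterdischarges electrically.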